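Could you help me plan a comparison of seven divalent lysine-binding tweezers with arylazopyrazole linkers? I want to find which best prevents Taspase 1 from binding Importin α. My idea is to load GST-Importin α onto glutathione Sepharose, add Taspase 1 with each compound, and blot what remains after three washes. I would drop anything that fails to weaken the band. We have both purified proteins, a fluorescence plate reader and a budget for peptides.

Do not drop compounds on that blot. Most tweezers of this kind stick to glutathione Sepharose, which makes their pull-downs uninterpretable and probably hides real inhibitors. Some that give no usable blot can weaken peptide binding in solution roughly tenfold or more. Screen by fluorescence anisotropy as follows.

1. Prepare 50 nM Cy5-labelled Taspase 1 loop peptide in PBS at 25 °C.
2. Titrate Importin α to saturation to obtain the uninhibited KD. Include solvent and free-dye controls.
3. Preincubate fresh peptide with 20 µM compound, irradiated at 520 nm for E or 365 nm for Z. Keep timing constant. The compound goes first because, in bench experience, tweezers fail to displace a tight, preformed complex.
4. Titrate Importin α from a stock containing the same peptide and compound concentrations. Record total intensity too, since tweezers quench the labelled peptide and dimming alone does not show competition.
5. Fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), with S = F + x + KD. Here r0 and rmax are the free and saturated anisotropies, F is total peptide and x is total Importin α.
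6. Divide each apparent KD by the uninhibited KD. Inspect saturation and confidence intervals, because an incomplete curve can be imprecise despite a high R². Treat unresolved compounds as tied.

If you still want a pull-down, first incubate bait-free beads and Taspase 1 with solvent or each compound at assay concentration, then wash. Persistent yellow colour or compound-dependent prey retention rules it out for that compound. One that passes without aggregating protein can be read normally.

Anisotropy is workable, but it has not been shown to predict full-length inhibition better, and a dilute peptide may be easier to block. Take the compound with the largest reproducible shift forward first, and confirm it on full-length Taspase 1 without resin.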